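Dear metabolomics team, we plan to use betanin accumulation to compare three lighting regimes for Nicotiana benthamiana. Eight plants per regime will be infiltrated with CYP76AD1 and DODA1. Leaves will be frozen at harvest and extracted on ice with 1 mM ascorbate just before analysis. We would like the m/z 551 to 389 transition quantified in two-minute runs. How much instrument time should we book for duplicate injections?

Dear colleagues, pigment decay is the usual worry, but your fresh, cold extracts with ascorbate take reasonable care of that.

The booking depends more on your using a single signal to stand for a single compound. Anything else that registers in the same place gets added to that compound's total. In DNA labelling, for example, impurities from a fluorescent nucleotide can run with the DNA on a gel and be counted as incorporated label.

Your transition records glucose loss from betanin, but also from gomphrenin I, which carries its glucose at position 6 instead of 5. A short run may merge them, and both absorb near 538 nm. Every replicate could then agree on an amount of betanin that is scarcely there.

With no glucosyltransferase supplied, expect mainly gomphrenin I, probably the work of a host enzyme. That assignment has little independent confirmation, so book a half-day pilot first. We will run both standards on C18 with 2–22% acetonitrile in 0.1% formic acid over 20 minutes, confirm separation, and identify your peak by retention time and separate spikes. Then allow about 24 hours for your 48 injections, including re-equilibration, plus time for calibration with whichever standard matches.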